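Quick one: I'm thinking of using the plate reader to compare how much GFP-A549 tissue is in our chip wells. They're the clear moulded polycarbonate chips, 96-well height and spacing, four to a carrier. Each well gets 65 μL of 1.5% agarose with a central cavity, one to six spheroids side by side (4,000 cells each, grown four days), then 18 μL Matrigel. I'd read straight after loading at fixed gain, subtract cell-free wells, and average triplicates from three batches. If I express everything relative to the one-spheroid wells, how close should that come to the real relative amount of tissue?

The thing to settle is whether the chip itself could bend the relationship between tissue and signal. Polycarbonate, agarose and Matrigel contribute some fluorescence and scatter, and the spheroids sit higher than cells on an ordinary plate would. But every well has the same plastic and gel volumes. Added background comes off with your cell-free wells, while light lost to scatter or focal height is a roughly constant fraction that cancels in the ratio. To distort the result, the optics would have to treat the sixth spheroid differently from the first. With standard well spacing and a central cavity keeping them together under the beam, there is little room for that.

Each spheroid is roughly a few hundred micrometres across, so even six span only a millimetre or so. Their cores will be somewhat dimmed, but similarly in each, and lying side by side they hardly shade one another. Reading straight after loading also leaves no time for the wells to grow differently. What remains is mainly variation in spheroid size and reading noise, especially in the one-spheroid reference, which your triplicates and three batches will average down.

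So, with the gain set to keep the brightest wells on scale, your ratios should track the real relative amount of tissue closely. Expect a near-linear rise from one to about six, with scatter of perhaps 10 to 20% as a rough estimate.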